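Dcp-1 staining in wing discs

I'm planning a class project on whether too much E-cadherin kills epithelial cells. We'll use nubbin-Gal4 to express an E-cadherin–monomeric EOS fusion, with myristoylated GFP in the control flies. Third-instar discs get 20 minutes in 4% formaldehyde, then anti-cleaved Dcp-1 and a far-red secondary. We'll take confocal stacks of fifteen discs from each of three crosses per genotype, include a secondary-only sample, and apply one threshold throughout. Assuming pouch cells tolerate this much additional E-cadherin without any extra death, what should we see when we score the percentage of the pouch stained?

The signal begins when a dying cell cleaves Dcp-1. Healthy third-instar pouches contain a few such cells, which fragment, move basally and are cleared, so staining captures only recent death. Twenty minutes in formaldehyde should retain the epitope, and ordinary detergent permeabilisation lets the antibodies reach it. Stacks that stop short of the basal surface would leave out much of the debris, but full-depth imaging avoids that loss in both genotypes.

The bound antibody is then read as far-red light. EOS could conceivably contribute, since violet light converts it from green to red. However, the converted form is excited around 570 nm and negligibly by a 633–647 nm laser, so it should not cross a threshold set for bright apoptotic bodies. A secondary-only disc expressing the fusion would confirm this.

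The tag might also harm cells or make E-cadherin misbehave. Monomeric EOS has little tendency to cluster its partner, and E-cadherin generally tolerates fluorescent tags. Toxicity would have to add appreciable death to alter the score, which is unlikely and runs against the assumed tolerance. It would merit an untagged comparison only if staining rose.

Finally, stained area is divided by pouch area. Junctional E-cadherin and membrane GFP outline cells differently, so thresholding green pixels could give unequal denominators. Tracing the whole pouch from its surrounding folds, on equivalent projections, removes that difference.

Both genotypes should therefore show a low, similar percentage stained, roughly a few percent at most and often below one percent, depending on threshold and projection. Expect scattered, mostly basal puncta and occasional small clusters, with overlapping values across crosses and an essentially blank secondary-only sample. The fusion discs should have no broad patches or consistent excess following the nubbin domain.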